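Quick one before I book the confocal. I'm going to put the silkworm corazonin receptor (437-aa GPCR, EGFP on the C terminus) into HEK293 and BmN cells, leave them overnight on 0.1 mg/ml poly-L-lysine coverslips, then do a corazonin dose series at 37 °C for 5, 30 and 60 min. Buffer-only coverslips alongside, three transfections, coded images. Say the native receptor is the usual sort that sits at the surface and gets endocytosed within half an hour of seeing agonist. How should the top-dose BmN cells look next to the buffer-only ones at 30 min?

You'll be watching the fusion, so the question is whether EGFP stops it behaving like the native receptor. It would have to trap the protein in the ER or block phosphorylation and arrestin binding at the tail. GPCRs of this family generally tolerate a C-terminal EGFP well, since it sits in the cytoplasm, away from the ligand pocket, on a flexible tail that remains accessible. Nothing here suggests an exception, and your buffer-only coverslips will show surface delivery anyway. Thirty minutes at a saturating dose should therefore move much of the receptor into endosomes.

Expect the buffer-only BmN cells to have a fairly smooth, continuous green outline, perhaps with a little perinuclear signal from newly made receptor in the brightest cells. Next to them, the top-dose cells should have a clearly fainter or broken rim and many bright cytoplasmic puncta, some probably clustered near the nucleus, with total fluorescence per cell roughly unchanged.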